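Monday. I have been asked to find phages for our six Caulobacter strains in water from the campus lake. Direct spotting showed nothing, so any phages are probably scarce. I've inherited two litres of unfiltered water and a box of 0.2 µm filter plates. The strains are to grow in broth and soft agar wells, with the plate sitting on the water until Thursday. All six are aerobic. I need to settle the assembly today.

My instinct is to leave the lid loose for oxygen, but the lake water won't reliably keep vented wells full. I would sacrifice broth titre and might recover nothing from agar. I'll therefore press adhesive PCR film onto every rim, leaving no vents and keeping force off the membranes. Phages get in without evaporation drawing them up, and sealed aerobes can still amplify them.

I'll record volumes today and Thursday, and reseal and repeat if they drop. I can't assume every strain tolerates this, so poor growth calls for a check with known phage added to the reservoir.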